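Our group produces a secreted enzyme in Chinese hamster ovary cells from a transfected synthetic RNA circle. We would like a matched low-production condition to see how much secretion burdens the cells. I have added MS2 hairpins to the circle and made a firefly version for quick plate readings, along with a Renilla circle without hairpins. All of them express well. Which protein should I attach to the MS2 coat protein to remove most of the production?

Most people would reach for YTHDF2, since it is known to promote circle decay. It may leave over half your production intact, judging by its behavior on plasmid-derived circles. Start with CNOT7 and DCP1A, which can each leave a tenth or less even though the RNA has no tail or cap. Their usual chemistry is a poor guide: disabling CNOT7 catalysis does not abolish repression, and the decapping enzyme DCP2 should not replace DCP1A.

Treat your circles with RNase R and inspect them on a gel. Transfect capped, tailed fusion mRNA, firefly circle and Renilla circle at 6:1:1, using 100 ng per well of a 96-well plate. After 48 hours, divide each firefly/Renilla ratio by the ratio obtained with Flag-tagged coat protein. Choose the lowest value that depends on the hairpins and leaves raw Renilla unchanged.

The evidence is limited and may not carry over to hamster cells, so run YTHDF2 alongside. Then confirm the winner on your enzyme circle, changing the medium before collection so that earlier secretion does not conceal repression.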